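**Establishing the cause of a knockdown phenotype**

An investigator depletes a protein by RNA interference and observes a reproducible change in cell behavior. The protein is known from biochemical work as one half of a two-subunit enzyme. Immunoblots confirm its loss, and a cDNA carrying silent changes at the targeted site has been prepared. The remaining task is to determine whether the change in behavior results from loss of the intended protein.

The significant detail is that the protein is half of an enzyme. A subunit that needs its partner for solubility or function may accomplish little when expressed alone, because the endogenous partner, although untargeted, can be in short supply. Failure of such an add-back does not prove an off-target effect.

The design should therefore include co-expression. Knockdown cells receive empty vector, resistant target, partner, or both subunits, and each rescue is compared with the empty-vector group and a non-targeting control. Both constructs must be active in the same cells at the same time. The target is titrated with the partner present to find the lowest fully effective dose. The partner and the pair are also expressed without knockdown to expose effects of excess protein.

Recovery confined to the pair indicates a specific, partner-dependent phenotype, particularly if depleting the partner produces a similar defect.

Direct evidence for this behavior is narrow, and subunits that are stable alone or have ample free partner may need no help. Comparing soluble and total target protein, with and without the partner, helps identify which case applies.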